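**Filling bird hearts for frozen measurements of wall thickness**

If you fill the ventricles of an excised bird heart with one predicted stroke volume of O.C.T. embedding medium, expect the right ventricular wall to rupture at freezing, even though that volume seems physiological. This warning rests on bench experience. Half the predicted stroke volume is a workable fill that leaves the chambers clearly defined and both walls measurable, though it is not a proven optimum.

Why the wall tears has not been shown. The medium may expand as the wall stiffens during freezing, or injection may already overstretch the ventricle. In the second case, changing the freezing method alone might not help.

**Procedure**

1. Rinse the heart in 0.9% NaCl. Arrest it in diastole in a cold solution of 40 mM NaCl, 100 mM KCl, 2 mM CaCl₂, 1.8 mM K₂HPO₄ and 10.1 mM Na₂HPO₄ at pH 7.4.
2. Within six hours of death, remove the outflow tract, atria and fat, then blot and weigh to 0.01 g.
3. Estimate stroke volume as 0.175 × M^1.05, taking M as heart mass in grams and the result as millilitres per ventricle. Fill each ventricle with half that volume of O.C.T., about 0.18 mL for a 2 g heart.
4. Align the heart on its long axis to avoid oblique cuts, then freeze it.
5. Cut transversely in 500 micrometre steps, taking calibrated photographs on the specimen holder.
6. Select the last two consecutive sections toward the apex that still show the right atrioventricular valve. Average ten measurements spanning each free wall in each section.
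7. To compare hearts of different sizes, divide thickness by the section's equivalent diameter, 2 × √(A/π), where A is its total area.

**Choosing the fill for your hearts**

The half fill works in adult junglefowl and tinamou hearts with ventricles weighing roughly one to a few grams. Neither the rupture risk nor a suitable fill is established for other species, much smaller or larger hearts, or hearts fixed before freezing. Hearts that are only weighed, or preserved in ethanol and cut by hand, need no filling or freezing.

Try the half fill on a few spare hearts, inspecting the right wall before freezing and after sectioning. If it tears before freezing, inject less and look for dissection damage. If it tears only afterwards, first try less medium. If cavities collapse, exclude leaks before adding more. If walls are intact and cavities clear, keep that fraction for all groups.

If you have no spare hearts, use half the predicted stroke volume throughout.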